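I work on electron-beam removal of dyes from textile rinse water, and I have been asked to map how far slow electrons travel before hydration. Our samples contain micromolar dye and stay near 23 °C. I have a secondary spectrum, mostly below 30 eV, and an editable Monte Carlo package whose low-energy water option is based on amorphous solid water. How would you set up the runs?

At that dilution you can treat the sample as pure liquid water. Spend your effort on the elastic collisions, because the solid-water values let electrons hold their course too long. Even used properly, as momentum-transfer values with isotropic angles, they could make your map a few times too broad. The error is greatest below 20 eV, and a uniform correction will not work across your spectrum.

Keep the vibrational losses, but import elastic mean free paths derived from liquid microjets along with the angular tables from the same source. The cross section is 1/(nλ_el), with 33.4 molecules per cubic nanometer for n. Sample polar angles in proportion to (dσ/dΩ)sin θ and azimuths evenly.

Groups have had differing results, so do two trial runs first. Launch electrons below 2.5 eV and compare with photoinjection distances. Then launch them at 8–14 eV and look for the radiolysis separation of around 7–8 nm root-mean-square. A wrong model can pass either alone. When both agree, repeat the radiolysis check with your full spectrum and make the map. Do not assume it carries over to hot effluent.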